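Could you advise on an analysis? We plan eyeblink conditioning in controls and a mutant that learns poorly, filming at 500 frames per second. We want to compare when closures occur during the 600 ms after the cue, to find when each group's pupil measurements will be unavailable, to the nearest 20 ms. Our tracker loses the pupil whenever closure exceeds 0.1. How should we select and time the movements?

People usually ask about frame rate first, but 2 ms frames are ample for your precision.

What catches my eye is a common cutoff applied to groups with unequal signal strength. The weaker group's detections then contain proportionally more background, which can be mistaken for a change in the signal itself. In conditioning, small random movements pass 0.1 and shift a poor learner's onset and peak latencies, suggesting badly timed learning.

That mixture may well occur in your mutants. It only misleads, however, if you treat the detections as learned responses. A random twitch past 0.1 hides the pupil just as a learned blink does, so it belongs in your answer.

Use the ordinary 0.1 threshold and keep every crossing. Record when each begins and ends, and compare those times between groups without adjusting for amplitude.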